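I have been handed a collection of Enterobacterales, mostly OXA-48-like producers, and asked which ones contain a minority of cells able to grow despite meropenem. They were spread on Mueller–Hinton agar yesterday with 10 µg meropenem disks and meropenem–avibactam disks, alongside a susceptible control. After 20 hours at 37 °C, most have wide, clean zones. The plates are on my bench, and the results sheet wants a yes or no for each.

I cannot write "no" yet. Survivors in OXA-48-like producers can be invisible at 20 hours and form colonies by 40, even within a susceptible-sized zone. Today's clear zones are undetermined.

I will measure diameters now, since only standard-time measurements count for susceptibility categories, then count inner colonies and take photographs. The same plates go back to 37 °C until 40 hours in total, when I will search them against the photographs.

Could the drug simply decay meanwhile? That is why the control goes back too. If its zone grows colonies, I repeat the run. Colonies around meropenem but none around the combination would suggest dependence on an avibactam-sensitive enzyme, although that check does not apply to metallo-beta-lactamases.

Discrete colonies of the same species at either reading mean positive, a zone still clear at 40 hours means screen-negative, and no zone means resistant. I will report reading times, with carbapenemase status listed separately.

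The evidence for this timing is thin, and very rare survivors can still escape detection. Firm conclusions will need prompt colony-versus-parent MIC comparisons and population analysis profiling.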